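Would you look for RNA in a spider left for years in ethanol at room temperature? Few would, yet such specimens can yield thousands of gene sequences. Dehydration probably protects fragments, and software can join them. What a method detects may be far hardier than the thing it came from.

That brings me to your proposal.

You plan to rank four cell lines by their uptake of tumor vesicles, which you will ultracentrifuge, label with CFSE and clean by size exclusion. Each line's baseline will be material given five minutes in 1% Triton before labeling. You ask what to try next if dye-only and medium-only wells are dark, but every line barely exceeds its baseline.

Your detergent, like the spider's long storage, is being trusted to leave nothing readable. But vesicles that escape lysis, or protein aggregates, could carry dye through the column. We do not know which predominates, only that treated material can light cells as strongly as untreated. You might discard four perfectly receptive lines.

Before changing cells, find out whether your baseline is empty. Compare particle counts, fluorescence and electron micrographs of both eluates. If membranes remain, pilot a larger detergent volume and longer treatment. If you find fluorescent particles without membranes, try a density gradient. Neither is guaranteed, so confirm that the labeled particles have gone before subtracting that sample again.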